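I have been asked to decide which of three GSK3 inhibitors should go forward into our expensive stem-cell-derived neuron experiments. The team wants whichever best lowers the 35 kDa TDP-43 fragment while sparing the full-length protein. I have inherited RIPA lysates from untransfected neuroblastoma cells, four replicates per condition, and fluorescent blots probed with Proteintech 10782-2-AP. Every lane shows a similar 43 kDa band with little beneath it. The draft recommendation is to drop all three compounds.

I cannot rank compounds on a band that is missing from the vehicle lanes. This polyclonal can overlook endogenous fragment even though its immunogen overlaps that region. An inhibitor that removed more than half would look just like an inactive one, so the draft might discard a good candidate. Rescanning harder may only brighten the background.

I will rerun the lysates with Abcam ab57105, diluted 1:1,000, overnight at 4°C on PVDF, followed by near-infrared anti-mouse. Not every lab finds it better, so vehicle lysate goes first, with both antibodies. Unless I get a fragment I could still measure at well under half strength, the decision must wait.

For each compound, I need three ratios against vehicle: fragment/loading control, fragment/full-length and full-length/loading control. I will take them from unsaturated raw signals, minus local background, after checking for glow from the upper band.

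My pick will be the compound that most convincingly lowers the first two while leaving the third steady. I must also flag that losing soluble fragment could mean aggregation.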